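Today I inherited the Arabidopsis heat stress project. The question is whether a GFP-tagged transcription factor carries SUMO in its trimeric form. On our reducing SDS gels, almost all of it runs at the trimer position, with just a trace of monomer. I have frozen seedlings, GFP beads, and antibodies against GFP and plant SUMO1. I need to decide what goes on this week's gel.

Ordinarily I would probe the trimer band for SUMO, but an assembly that survives SDS can keep epitopes buried even on the membrane. I could get strong GFP staining and a falsely blank SUMO blot. I need to release the subunits and probe those.

I'll immunoprecipitate with NEM to protect SUMO and split the washed beads equally. One share gets our normal preparation. The others get prolonged heating in 2× loading buffer (125 mM Tris-HCl pH 6.8, 4% SDS, 20% glycerol, 200 mM DTT, bromophenol blue). No timing is validated, so I'll try 5, 15, 30 and 60 minutes at 95°C, going cooler and longer if the protein fragments.

I want the mildest treatment that moves nearly all GFP signal into monomer, since a fading trimer alone might mean loss. Then I'll probe treated and normal samples together, looking for newly visible SUMO on a GFP-positive band about 15–20 kDa above monomer per SUMO. SUMO protease should remove it. A blank counts only if dissociation worked and my SUMO-positive control shows.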